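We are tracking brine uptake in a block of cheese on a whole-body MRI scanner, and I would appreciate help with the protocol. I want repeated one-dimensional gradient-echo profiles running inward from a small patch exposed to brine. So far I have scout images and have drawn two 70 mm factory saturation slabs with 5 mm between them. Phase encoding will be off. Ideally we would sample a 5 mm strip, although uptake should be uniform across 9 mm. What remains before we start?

The main job is to find out how much cheese you are really sampling. The transition at a slab's edge grows roughly as thickness divided by time-bandwidth product. Your thick slabs may leave signal well inside their drawn outlines, mixing unbrined cheese into every depth.

1. Put a spare block in the same coil and position. Acquire phase-encoded images using your experiment's timing, including one without saturation.
2. Position the slab centres at ±(70 + G)/2 mm, where G is the gap. Start with G at +5 or +6 mm and lower it gradually, imaging each setting.
3. Go below zero only if the middle still gives enough signal. At G = −4 mm, for example, the centres sit at ±33 mm and the slabs overlap. Certain systems require this, while others reach 7–9 mm with a small positive gap. The reasons are unsettled, so borrowed settings are unreliable.
4. For each image, average about ten profiles across the strip. Find the full width at half maximum and divide centre intensity by its unsaturated value. Divide outside signal by total signal, using both that width and your intended 5 mm as boundaries. The first alone makes broad strips look deceptively clean.
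5. Choose the tightest setting whose temporal SNR is adequate, and quote the width you measured. Closing the gap dims the strip itself, so about 6–9 mm is realistic. That could suit your patch, provided little signal comes from beyond it.
6. If 5 mm proves essential, have a programmer build four SLR bands, which can approach 4 mm. The inner two sit 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). The outer two (120 mm, product 2.7, 3.8 ms, 120°) sit back from the strip. Root-flip the pulses to cut peak power, and start near a 250 ms TR to stay within SAR limits.
7. At each session, image the saturated strip again to check its width, position and leftover fat signal.

These widths and pulse values apply to human brain at 7T, so verify them in cheese, which relaxes differently.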